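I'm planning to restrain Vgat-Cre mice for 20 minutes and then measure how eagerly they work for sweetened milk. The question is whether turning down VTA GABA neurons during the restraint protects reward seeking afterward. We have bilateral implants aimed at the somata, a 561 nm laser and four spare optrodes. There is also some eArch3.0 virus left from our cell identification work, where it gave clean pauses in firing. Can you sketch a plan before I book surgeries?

Those pauses show only that the cells respond. With continuous light, eArch3.0 suppression can dwindle in under a minute, so your mice might spend most of restraint barely inhibited.

Inject Cre-dependent AAV5-eNpHR3.0 instead, wait at least four weeks, and illuminate at around 10 mW, which can remain effective for 30 minutes.

Reports are few and conflicting, so use your optrodes first. Follow firing across all 20 minutes against restraint without light, and confirm that the end is as suppressed as the beginning. Keep recording afterward, since rebound could affect your milk test.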